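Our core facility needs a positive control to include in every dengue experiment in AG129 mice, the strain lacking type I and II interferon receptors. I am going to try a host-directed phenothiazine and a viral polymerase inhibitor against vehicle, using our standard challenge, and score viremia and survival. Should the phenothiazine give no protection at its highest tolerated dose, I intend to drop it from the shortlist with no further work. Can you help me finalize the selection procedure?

Select on reproducible protection under the exact conditions your facility will use. A positive control exists to show that an experiment could detect a benefit, so a compound that does not protect your mice is unsuitable, whatever the explanation.

There would be more to do if you were judging the phenothiazine as a potential treatment. Trifluoperazine curbs dengue in wild-type macrophages while failing in AG129 macrophages and mice, and a related compound might show the same split. A drug developer should therefore compare cells from both strains before abandoning it. You are choosing a control for this one model, and even excellent activity in wild-type cells would leave your choice unchanged.

I would proceed as follows.

1. Fix the virus stock, challenge dose, route, mouse age and humane endpoints to match routine facility work.
2. Define success beforehand as a reduction in viremia and a gain in survival large enough to detect with your usual group size.
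3. Randomize mice to vehicle or either candidate, balancing sexes and cages. If the formulations differ, provide a vehicle group for each.
4. Check dose preparation and delivery, and have someone unaware of the assignments score the animals.
5. Sample blood near the expected viremia peak and follow survival. Accept the run only if vehicle animals develop the expected disease.
6. Repeat any successful regimen in an independent cohort, then use the results to set provisional acceptance limits for future runs.
7. Record an unsuccessful compound as unsuitable as an AG129 control under these conditions, which is all that your purpose requires.

If the phenothiazine fails in a valid run, drop it as you propose, with no macrophage experiments, and adopt the polymerase inhibitor if it meets your criteria in both cohorts.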